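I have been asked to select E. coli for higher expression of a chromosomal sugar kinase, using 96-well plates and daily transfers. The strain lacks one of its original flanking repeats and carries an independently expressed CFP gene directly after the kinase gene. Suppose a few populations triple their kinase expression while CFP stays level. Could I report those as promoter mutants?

I would be excluding something because an indirect sign of it was absent. When a sign has requirements of its own, real cases slip past. The copper pump ATP7A, for instance, stains visibly in fibroblasts mainly when gathered in the Golgi, so a normal amount, dispersed, looks like none.

Here extra copies show only if they include CFP, which earns the cell nothing. Losing the repeat still leaves repeat-independent duplications, which can end between the genes and outrun promoter mutations. They could account for my whole apparent promoter class.

So I could not. Raised CFP would support amplification, but level CFP does not prove one copy. I will streak those populations with minimal unselected growth, compare kinase dosage with the ancestor's by qPCR against a distant single-copy locus, and sequence the promoters. Three copies, tripled expression and an ancestral promoter would indicate amplification alone.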